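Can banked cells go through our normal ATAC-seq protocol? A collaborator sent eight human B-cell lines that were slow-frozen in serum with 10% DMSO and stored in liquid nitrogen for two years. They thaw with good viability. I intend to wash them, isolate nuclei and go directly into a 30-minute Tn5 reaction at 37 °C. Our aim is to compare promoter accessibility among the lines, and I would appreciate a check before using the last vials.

Yes, go ahead at 37 °C. The reason to raise the temperature for promoter work is formaldehyde fixation, since crosslinked nuclei give better transcription start site (TSS) enrichment at 55 °C. Freezing in DMSO does not crosslink chromatin. Your nuclei are native, and that extra heat would tend to reduce their enrichment.

Resuspend 20,000 permeabilised nuclei in 6.6 µL PBS with 0.04% BSA. Combine them with 10 µL 2× Nextera or Omni buffer, 0.2 µL each of 1% digitonin and 10% Tween-20, 2 µL water and 1 µL loaded Tn5. Run your planned incubation, then purify and amplify as you normally would. Treat all eight lines alike.

For routine quality control, take the ratio of peak aggregate TSS coverage to coverage 2 kb away, note the mitochondrial fraction, and calculate the share of nuclear reads falling in a common peak set. To find the minimum sequencing order, divide your desired nuclear read count by the fraction of reads that are not mitochondrial.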